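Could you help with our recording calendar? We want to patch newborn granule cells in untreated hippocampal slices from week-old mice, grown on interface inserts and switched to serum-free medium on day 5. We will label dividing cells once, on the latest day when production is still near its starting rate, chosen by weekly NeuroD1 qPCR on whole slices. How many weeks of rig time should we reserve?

Before booking, look at how that day gets chosen. You are asking a label for a cell stage in the living brain to report a rate in a dish. That works only if the tissue's total transcript still rises and falls with the rate, which stage specificity doesn't guarantee.

With NeuroD1 as your gauge, day 14 could look as good as day 0, and you would reserve weeks for slices with very few labelled neurons. Its bulk mRNA can remain near baseline for two weeks in these cultures, although granule cell production falls about 90% within the first. Maturing cells may fail to turn it off, but that is untested.

Plan to label at the start of culture, and count your recording dates from there. Follow DCX and Hes5 in pools of four to six slices, freshly cut and on days 1, 3, 7 and 15. As a provisional guide, expect about half by day 3 and 20–30% later, with the true loss of neurons being greater. Size the booking from a pilot count of labelled Prox1-positive cells.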